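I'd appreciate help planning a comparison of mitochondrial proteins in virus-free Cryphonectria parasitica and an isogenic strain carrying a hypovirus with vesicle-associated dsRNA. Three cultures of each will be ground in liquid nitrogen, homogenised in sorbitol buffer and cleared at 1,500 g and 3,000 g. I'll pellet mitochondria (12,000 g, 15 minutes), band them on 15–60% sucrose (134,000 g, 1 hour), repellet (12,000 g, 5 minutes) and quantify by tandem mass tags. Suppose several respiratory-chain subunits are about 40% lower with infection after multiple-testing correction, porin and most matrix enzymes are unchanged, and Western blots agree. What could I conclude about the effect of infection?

Virus-associated vesicles could follow mitochondria through this preparation, so consider what they would do to the numbers. They would add proteins to the infected samples and, at equal protein loading, dilute all mitochondrial proteins alike. They could not readily lower respiratory subunits by 40% while leaving porin and most matrix enzymes unchanged. Contamination would matter for proteins that appeared or increased with infection, but it does not explain this selective decrease.

With isogenic strains, replicate cultures, corrected statistics and agreeing blots, you can conclude that infection lowers the abundance of these respiratory-chain subunits by about 40% relative to other mitochondrial proteins, indicating a selective change in mitochondrial composition.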